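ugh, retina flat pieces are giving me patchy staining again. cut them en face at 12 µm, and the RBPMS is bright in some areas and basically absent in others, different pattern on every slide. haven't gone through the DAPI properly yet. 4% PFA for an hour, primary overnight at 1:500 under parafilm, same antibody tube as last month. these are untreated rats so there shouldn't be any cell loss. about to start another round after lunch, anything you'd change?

Check the DAPI before you start another round. My bet is that the sections are passing in and out of the ganglion cell layer. It's about one cell thick, so at 12 µm even slight waviness gives you RBPMS islands that move from slide to slide.

Look at the blank patches. Few nuclei means you're in the inner plexiform or fibre layer, and densely packed small nuclei means a nuclear layer. If so, the staining is fine and repeating it won't help. The missing patches should also turn up in neighbouring sections.

If the blank areas have the same loose layer of large nuclei as the bright ones, suspect bubbles or poor coverage under the parafilm. Use a hydrophobic ring and 200 to 300 µl in a humid chamber, without parafilm. I'd leave the fixation and dilution alone, since the bright areas show they work.

For counts, switch any uncut pieces to wholemounts. Remove the vitreous, block with 5% serum and 0.5% Triton, give the primary about three days at 4 °C and the secondary overnight, then mount ganglion side up and take confocal stacks. Pieces already in OCT can usually be thawed and rinsed in PBS for this. If you only need to see labelled cells, vertical sections reliably include the layer.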